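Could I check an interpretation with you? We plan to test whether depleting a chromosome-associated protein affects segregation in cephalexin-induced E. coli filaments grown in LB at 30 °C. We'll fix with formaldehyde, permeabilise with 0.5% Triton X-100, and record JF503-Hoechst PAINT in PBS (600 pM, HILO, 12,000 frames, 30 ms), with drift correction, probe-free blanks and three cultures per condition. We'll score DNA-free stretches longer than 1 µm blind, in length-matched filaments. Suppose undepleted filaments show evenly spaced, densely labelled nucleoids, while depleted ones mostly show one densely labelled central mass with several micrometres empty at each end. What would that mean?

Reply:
An empty region in a PAINT image can simply be one that wasn't sampled, so it is worth asking whether that could happen here. You collect six minutes of binding events, and the central mass is densely labelled within the same cell. If comparable DNA would give even a hundred localisations per micrometre, several blank micrometres cannot be bad luck. Nor should the centre starve the ends of probe, since binding is transient, the bath replenishes it, and entry is across a cell only about a micrometre wide.

Optical and preparation effects also look too small. A filament lifting out of the HILO sheet could lose an end, but that wouldn't happen at both ends of most depleted cells while sparing controls of equal length. Drift and localisation error amount to tens of nanometres. Formaldehyde and Triton can alter nucleoid texture, but are unlikely to sweep separate nucleoids several micrometres into one mass in only one condition. Cephalexin is common to both groups, and the controls show that blocking division leaves spacing intact.

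What remains is how much DNA the mass contains. Matching length roughly matches growth, but not rounds of replication. A filament four times the normal length should contain about four times the usual DNA. If depletion stalled replication while elongation continued, one or two chromosomes would sit centrally with long empty ends, much as many unseparated chromosomes would. Dense labelling doesn't distinguish these, because localisation counts also depend on accessibility and overlapping events.

I would take the result, with high confidence, as a real failure to distribute DNA along the filament when the protein is depleted. It fits a segregation defect, with some risk that the defect is secondary to reduced replication. Before assigning the protein a direct role, compare integrated fluorescence from a saturating conventional DNA stain in length-matched filaments from the same fixed samples. Similar totals would support failed separation, whereas much less DNA would point towards replication.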